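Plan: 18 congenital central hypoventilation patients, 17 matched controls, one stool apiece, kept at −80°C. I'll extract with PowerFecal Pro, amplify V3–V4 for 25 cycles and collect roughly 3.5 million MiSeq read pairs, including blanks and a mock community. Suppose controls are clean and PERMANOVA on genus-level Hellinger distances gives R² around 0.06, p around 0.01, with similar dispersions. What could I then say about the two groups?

One stool is a snapshot, so could collection day or sequencing noise account for this? At roughly 90,000 raw pairs per library, counting noise in genus profiles is small, and the mock and blanks are clean. Day-to-day variation is larger, but people usually resemble themselves much more than they resemble each other. To mimic a group difference, these fluctuations would have to track diagnosis, and nothing in the plan suggests that. Otherwise they add within-group scatter, which the permutation test already allows for and which slightly lowers R².

Similar dispersions support a shift in average composition. With 35 people, arbitrary labels would give an R² of about 0.03, so 0.06 is modest, with a pseudo-F of about 2.1.

I could say that genus-level stool composition differs significantly between patients and matched controls (p ≈ 0.01), with group accounting for about 6% of the variation. It is a modest association with the syndrome, and most variation lies among individuals within each group.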